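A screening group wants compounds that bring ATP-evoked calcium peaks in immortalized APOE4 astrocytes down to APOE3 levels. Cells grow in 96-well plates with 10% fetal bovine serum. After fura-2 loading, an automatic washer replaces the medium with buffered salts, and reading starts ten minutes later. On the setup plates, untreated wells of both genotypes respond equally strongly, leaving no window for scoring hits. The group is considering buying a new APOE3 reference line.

Question 1. What should the group suspect before replacing the line?

The wash may have inflated the reference response. APOE3 peaks are expected to be less than half the APOE4 size in serum, but they catch up within 2-5 minutes of its removal as calcium entry and store release increase. APOE4 peaks hardly move. Reading sooner or adding B27 will not solve this.

Question 2. How should the assay be run?

Use phenol-red-free, HEPES-buffered DMEM with 10% serum from one lot for washing, a 20-30 minute recovery, compound dilution and delivery of 100 µM ATP. Read at 37°C, subtract background at each wavelength, and score peak minus resting F340/F380. Keep serum-free wells as a separate condition.

Question 3. What would confirm the explanation?

Five minutes of withdrawal should raise only APOE3 peaks, and five minutes back in serum should lower them again. Test the genotype-by-medium interaction over at least three passages, then try another lot. This check is necessary because the effect has not been established beyond one pair of lines.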